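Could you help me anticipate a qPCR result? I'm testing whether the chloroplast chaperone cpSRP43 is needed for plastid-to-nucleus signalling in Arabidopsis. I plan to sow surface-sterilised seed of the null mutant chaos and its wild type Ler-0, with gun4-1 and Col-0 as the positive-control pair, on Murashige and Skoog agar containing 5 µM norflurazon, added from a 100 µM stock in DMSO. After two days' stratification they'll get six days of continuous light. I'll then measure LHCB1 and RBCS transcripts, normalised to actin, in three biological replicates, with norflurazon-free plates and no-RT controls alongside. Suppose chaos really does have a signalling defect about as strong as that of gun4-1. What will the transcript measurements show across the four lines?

As written, you will probably get poor germination or severely stunted seedlings in all four lines, with scant RNA and no interpretable signalling pattern. The cause is the stock concentration.

A solvent effect would normally be negligible, because DMSO is usually present at 0.1% or less. However, reaching 5 µM from a 100 µM stock is a twentyfold dilution, so your plates would contain 5% DMSO, roughly 0.7 M. That is toxic to germinating Arabidopsis. LHCB1 and RBCS expression depends strongly on cotyledon development, so it could be low in any survivors regardless of plastid signalling, masking the derepression in both mutants. Differences that remain could reflect solvent tolerance. Actin normalisation cannot correct this, and adding 5% DMSO to the control plates would only damage those seedlings too.

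Make a 10 mM norflurazon stock instead and dilute it 1:2,000 into cooled agar, giving 0.05% DMSO. Put the same amount of DMSO in the norflurazon-free plates.

With that change, all four lines should bleach on norflurazon. Col-0 and Ler-0 should repress LHCB1 and RBCS strongly, while gun4-1 and, on your supposition, chaos should retain several times more transcript than their respective wild types, usually most clearly for LHCB1. Both mutants will probably still fall below their untreated levels. Express each line relative to its own solvent control, then compare chaos with Ler-0 and gun4-1 with Col-0.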